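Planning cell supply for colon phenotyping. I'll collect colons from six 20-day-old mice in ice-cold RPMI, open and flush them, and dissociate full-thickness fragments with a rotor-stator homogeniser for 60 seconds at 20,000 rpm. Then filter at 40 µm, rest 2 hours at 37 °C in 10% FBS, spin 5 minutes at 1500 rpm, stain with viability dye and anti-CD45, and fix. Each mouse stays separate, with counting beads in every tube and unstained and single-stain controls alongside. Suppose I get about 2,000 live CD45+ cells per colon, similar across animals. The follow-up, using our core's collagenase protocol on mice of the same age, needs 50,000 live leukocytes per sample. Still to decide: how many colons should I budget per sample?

The tempting calculation is 50,000 divided by 2,000, or 25 colons, but that assumes the two preparations recover cells equally well. Your count measures objects that survive processing, exclude the dye and carry CD45. A rotor-stator at 20,000 rpm for a minute is a way of making tissue lysate, and it will rupture most leukocytes. Released DNA and mucus can then trap survivors on the filter, and damaged cells will die during the two-hour rest. The beads correct for how much of the tube you acquire, but cannot reveal cells destroyed earlier.

Some of the 2,000 may not even be cells. Membrane fragments can carry CD45 and take up little viability dye, while autofluorescent debris can enter the gate. If almost no intact leukocytes survived, you could still see a small, similar count in every mouse, because each received the same treatment. Your staining controls would help with autofluorescence, but would not exclude fragments bearing real CD45.

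Could the colons simply be that poor in leukocytes at 20 days? They are small, and their lymphocyte populations are still expanding around weaning, but macrophages and other resident cells are already plentiful. As a rough estimate, a competent collagenase digest should give one to several hundred thousand live CD45+ cells per colon. Age lowers the yield relative to adults, but is very unlikely to bring it down to 2,000.

I would provisionally budget one colon per sample and leave the homogeniser figure out of the calculation. Before fixing animal numbers, run two or three age-matched colons separately through the core's exact protocol, counting live CD45+ singlets with beads at the stage where you need the 50,000. Pool two per sample only if those yields fall near or below the target.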